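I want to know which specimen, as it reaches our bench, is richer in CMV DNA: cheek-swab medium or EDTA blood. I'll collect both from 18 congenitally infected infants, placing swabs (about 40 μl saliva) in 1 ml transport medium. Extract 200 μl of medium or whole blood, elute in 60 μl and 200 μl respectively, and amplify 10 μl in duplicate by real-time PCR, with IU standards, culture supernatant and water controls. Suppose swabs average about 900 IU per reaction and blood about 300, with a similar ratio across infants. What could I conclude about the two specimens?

The elution volumes differ, so 10 μl of eluate represents different amounts of the two specimens. A swab reaction contains one sixth of its extract, equivalent to about 33 μl of medium, while a blood reaction contains one twentieth, equivalent to 10 μl of blood. That 3.3-fold advantage is enough to explain the whole threefold difference.

Working back, swabs give 900 × 6 = 5,400 IU per 200 μl, or 27,000 IU/ml of medium. Blood gives 300 × 20 = 6,000 IU per 200 μl, or 30,000 IU/ml. A gap of about 10% is well within ordinary extraction and PCR variation. The consistent ratio across infants doesn't favour swabs, because every pair carries the same volume factor.

Assuming similar recovery, I would conclude that the two specimens are about equally rich in CMV DNA as they reach the bench. Undiluted saliva would be roughly 25 times richer, but the medium is what we receive. I'll convert each result to IU/ml of specimen before making the paired comparison.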